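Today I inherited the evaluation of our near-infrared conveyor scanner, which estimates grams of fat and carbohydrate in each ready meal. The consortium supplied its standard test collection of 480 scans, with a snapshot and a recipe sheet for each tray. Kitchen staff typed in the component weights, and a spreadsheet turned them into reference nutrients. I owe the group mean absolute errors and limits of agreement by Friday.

My references depend on typing. Agreement limits rest on squared differences, so a few sauces entered at a hundred times their weight could swamp the scanner's own error.

Before opening its estimates, I'll check physical plausibility, component sums and every component's portion size, since a believable tray total can hide a bad entry. Snapshots will help separate generous helpings from slips. I'll repair only what independent evidence supports, recalculate nutrients, and log any unrecoverable trays I exclude.

Friday's table needs scores against both the consortium's values, for comparability, and the repaired ones, for accuracy, with the changes counted.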